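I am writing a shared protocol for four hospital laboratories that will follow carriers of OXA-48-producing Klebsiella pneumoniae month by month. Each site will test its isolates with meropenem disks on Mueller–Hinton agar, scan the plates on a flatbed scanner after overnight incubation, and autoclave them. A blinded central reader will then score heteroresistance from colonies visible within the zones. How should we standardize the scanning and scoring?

What stands out is that OXA-48 producers go into the autoclave after a single night. Their in-zone colonies can be invisible at 20 hours and emerge by 40, including in zones of susceptible size. Your reader would score those isolates negative from a flawless scan. Have every site do the following.

1. Use 10 µg meropenem disks on Mueller–Hinton agar at 37 °C, with a susceptible control strain in each batch. The late growth depends on beta-lactamase activity that avibactam inhibits, so a disk with 10 µg meropenem plus 5 µg avibactam is a workable extra control. Its zone can still contain colonies if other carbapenemases are present.
2. Measure diameters at the standard time, to which the breakpoints are calibrated. Release susceptibility and carbapenemase results straight away.
3. Scan at 20 hours. A pure culture with obvious in-zone colonies is already screen-positive, and one with no zone is resistant. Those plates are finished. Mark clear zones as undetermined.
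4. Return the clear plates and controls to the incubator, and rescan with the same orientation and settings at 40 hours from the start.
5. Have the reader check the susceptible control first. Growth within its zone means repeating the batch.
6. Score colonies as presumptively positive and log the first scan showing them. Score persistently clear zones as screen-negative, which rules out neither heteroresistance nor a carbapenemase. It isn't established that 40 hours catches everything.

Clean controls argue against the drug simply decaying, but the isolate could still be destroying it locally. Late colonies may therefore be ordinary survivors or a resistant subpopulation. Before saying that a carrier's isolate has become heteroresistant, identify the colonies to species and promptly compare their MICs with the parent's. A clear rise supports the claim. No change suggests depletion or unstable resistance, and should be reported only as late growth pending population analysis profiling.

Require both scans before the central reader accepts any negative.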